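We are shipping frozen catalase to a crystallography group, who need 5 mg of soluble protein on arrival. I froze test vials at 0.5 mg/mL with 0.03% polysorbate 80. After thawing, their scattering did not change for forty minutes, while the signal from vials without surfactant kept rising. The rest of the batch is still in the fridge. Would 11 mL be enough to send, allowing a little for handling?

Multiplying 11 mL by 0.5 mg/mL promises 5.5 mg, but your collaborators could receive far less in solution. That calculation treats an unchanging signal as complete recovery. Aggregates that formed before you started recording, then ceased growing, would also produce it.

Your polysorbate dose does reduce losses for some proteins, though there is little evidence that it prevents near-total precipitation. Find out directly:

1. Put vials through the planned freezing, transit and thawing conditions with no surfactant and with 0.025–0.1% polysorbate 80, with and without sucrose. Include sorbitol alone, from below 1 mM to a few hundred millimolar.
2. Centrifuge them alike, preferably in an ultracentrifuge. Calculate the lost fraction f = 1 − A/A₀ from the protein absorbances of supernatant (A) and never-frozen stock (A₀), using matching blanks.
3. Pick a formulation with f at zero, even if another has a flatter trace.
4. Send at least 10/(1 − f) mL, plus your handling allowance. Losing half would mean sending 20 mL.

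Before shipping, confirm by sedimentation velocity that the recovered catalase retains its native assembly.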